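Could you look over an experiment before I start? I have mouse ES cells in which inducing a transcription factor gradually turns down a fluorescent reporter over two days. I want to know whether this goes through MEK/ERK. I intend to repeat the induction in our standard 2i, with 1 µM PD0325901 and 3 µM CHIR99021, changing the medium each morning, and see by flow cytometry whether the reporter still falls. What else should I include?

Add serum/LIF with PD0325901 alone, and base your conclusion on it. In 2i, CHIR99021 allows phosphorylated ERK (pERK) to recover from roughly 8 hours after each feed, even in uninduced cells. Your cultures could therefore have active ERK for most of each day. Nanog autorepression shows the danger, since it survives 2i but disappears with PD alone.

1. Adapt cells for at least two passages to serum/LIF containing no inhibitor, PD, CHIR, or both. Carry your usual 2i alongside.
2. Blot pERK and total ERK at 1, 4, 8, 12, 16, and 24 hours after each feed, with PD and 2i samples sharing a membrane. Reports of the rebound are mixed, so you need your own time course.
3. Pair induced and uninduced wells in every medium, in three biological replicates, and confirm adequate induction.
4. Compute repression as 1 − (induced/uninduced), using background-subtracted medians.

If repression vanishes where pERK stays down and persists where it recovers, infer dependence, then cross-check with 2 µM SU5402 without CHIR. Claim independence only if repression survives two days of verified suppression.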